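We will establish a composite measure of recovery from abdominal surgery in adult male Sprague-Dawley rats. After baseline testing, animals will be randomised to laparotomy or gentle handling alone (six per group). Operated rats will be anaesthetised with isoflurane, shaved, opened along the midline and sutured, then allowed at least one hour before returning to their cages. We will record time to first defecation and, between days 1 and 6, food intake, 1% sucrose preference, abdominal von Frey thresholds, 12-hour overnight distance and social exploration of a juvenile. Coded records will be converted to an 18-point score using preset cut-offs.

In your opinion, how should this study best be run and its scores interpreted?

Operated rats receive anaesthesia and shaving as well as an incision, so all three can feed into the score. Isoflurane is barely metabolised and leaves rapidly through the lungs. It can slow gut transit for hours, but to explain the composite it would have to depress several behaviours for days. After one brief exposure, that is unlikely beside the effects of wound pain and inflammation.

The first faecal pellet could be left behind in the recovery cage, making a later one appear to be the first. That could distort this item by hours, so observation should begin when anaesthesia ends, with controls timed from handling in identical clean cages.

Von Frey force reaches shaved skin directly, whereas fur can deflect the filament or itself signal touch. This could bias one component, although it is unlikely to create the overall difference. Clipping both groups before baseline removes the mismatch.

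The study can run as designed with those details fixed. Intake should be measured per rat, sucrose bottle positions alternated, and von Frey testing done after the undisturbed behavioural measures. Raw components should accompany the total, because cut-offs discard gradations and a single defecation time carried into daily scores cannot improve. Operated rats should show the poorest recovery on days 1 to 2 and approach controls by day 6, with wound sensitivity probably lingering longest. The score should be read as recovery from the whole operation, for which handling is a suitable control. An anaesthesia-only group is needed only to isolate the incision's contribution.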